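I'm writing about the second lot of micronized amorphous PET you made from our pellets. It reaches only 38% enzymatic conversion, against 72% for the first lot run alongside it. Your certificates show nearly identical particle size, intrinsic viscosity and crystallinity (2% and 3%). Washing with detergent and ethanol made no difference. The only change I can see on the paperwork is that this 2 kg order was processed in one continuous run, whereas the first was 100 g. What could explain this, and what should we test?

The likeliest cause is heat building up in our mill during the longer run. That may have converted mobile amorphous PET into a rigid amorphous form, which digests poorly but leaves certified crystallinity unchanged. Heat can also age or nucleate PET. I would test in this order:

1. Compare triplicate first-heat DSC traces of both lots and your pellets. Only mobile material contributes to the heat capacity step at the glass transition, so a smaller step at equal crystallinity means more rigid material. Earlier cold crystallisation suggests nucleation, while a larger glass transition overshoot suggests ageing.
2. Incubate both lots without enzyme at digestion temperature for 24 to 48 hours, dry unheated, and repeat DSC. A greater crystallinity rise in lot two would confirm crystallisation during digestion, and digesting 5 to 10 °C cooler may then help.
3. If both match, digest a 50:50 blend. Conversion well below 55% suggests an inhibitory contaminant.

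The likely remedy is milling fresh pellets, pre-frozen in liquid nitrogen, in 100 g portions with cooling between them. Trial one first, checking step height and conversion.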